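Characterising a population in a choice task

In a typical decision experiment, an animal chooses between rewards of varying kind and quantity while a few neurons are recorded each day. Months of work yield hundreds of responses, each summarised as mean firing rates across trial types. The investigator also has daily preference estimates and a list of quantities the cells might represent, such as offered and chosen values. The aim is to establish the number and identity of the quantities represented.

Decide the number of variables separately from which variables fit best. Use prior evidence or regression, adding variables while each explains at least another 5% of responses.

To identify them, pool sessions with identical trial types and similar preferences. Centre responses and candidates, scale them to unit length, and mirror responses if encoding takes either sign. Apply spherical k-means over a range of cluster counts, verifying that the clustering exceeds that of category-free data. For each candidate subset, label every response with its nearest signed variable. Compare labels with clusters by adjusted mutual information, a measure of agreement corrected for chance. Average across pools by size, jackknife, and tabulate the best subset at every size.

The overall maximum is tempting as a count, but it tends to be conservative. Value variables are correlated, placing their clusters close together, and shifting preferences probably blur the boundaries. A shortfall of about half is plausible, although the evidence is too limited to justify a correction factor. Simulations with known variables and realistic correlations, noise and session variability reveal the shortfall for a particular design.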